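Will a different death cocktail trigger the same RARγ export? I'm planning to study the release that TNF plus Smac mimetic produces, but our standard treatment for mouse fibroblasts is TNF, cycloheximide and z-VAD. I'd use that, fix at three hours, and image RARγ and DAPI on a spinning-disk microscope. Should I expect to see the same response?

Best answer. You're swapping one lethal stimulus for another and relying on one protein's location to show that they're equivalent. One stimulus may pick that protein out while another releases it with its neighbours, and a single stain looks similar either way.

You'll probably see cytoplasmic RARγ, and could end up studying nonspecific release under the name of regulated export. TNF plus Smac mimetic moves RARγ but leaves its paralog RARα nuclear. Your cocktail moves both, by an unknown route.

The evidence comes from different cell types, so run both cocktails in your fibroblasts and stain both receptors under each, with matched labeling and times before rupture. DAPI can't serve as the comparison, because DNA stays behind regardless. Measure cytoplasmic over total intensity against untreated wells, confirm by fractionation, and study selective release only under a treatment that leaves RARα in the nucleus.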